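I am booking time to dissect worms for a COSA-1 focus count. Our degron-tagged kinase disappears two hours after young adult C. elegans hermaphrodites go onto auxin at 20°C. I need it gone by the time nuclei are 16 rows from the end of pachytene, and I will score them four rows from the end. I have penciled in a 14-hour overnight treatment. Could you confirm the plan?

Recalculate the travel time in two pieces, splitting at row 12, because nuclei lose speed as pachytene advances. Your four mid-pachytene rows, at 0.79 rows per hour, need five hours. Your eight late rows, at 0.57, need fourteen. With the two-hour lag, book about 21 hours. Your overnight plan assumes a row every hour and would score nuclei that kept the kinase until about row 11.

Speeds may differ in your strain on auxin. Measure each segment by photoconverting Dendra2-H2B and dividing displacement by time, or else dissect at 18, 21 and 24 hours.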